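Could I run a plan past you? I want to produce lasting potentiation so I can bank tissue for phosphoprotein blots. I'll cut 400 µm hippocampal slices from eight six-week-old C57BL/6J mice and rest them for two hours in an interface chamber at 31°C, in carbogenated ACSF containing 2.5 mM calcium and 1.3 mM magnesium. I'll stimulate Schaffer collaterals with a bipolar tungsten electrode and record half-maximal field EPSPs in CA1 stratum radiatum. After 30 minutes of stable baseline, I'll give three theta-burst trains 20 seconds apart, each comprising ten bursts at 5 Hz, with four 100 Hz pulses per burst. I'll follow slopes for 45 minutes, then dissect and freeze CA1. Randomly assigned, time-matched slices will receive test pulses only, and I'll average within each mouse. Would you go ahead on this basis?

Counting up the stimulation, we have four pulses in each of ten bursts across three trains, or 120 pulses in about 45 seconds. The 200 ms burst spacing falls in the window when inhibition is weakened, helping depolarization relieve the magnesium block of NMDA receptors. Transmitter release will depress within a train, but 20 seconds allows substantial recovery. With 2.5 mM calcium, 1.3 mM magnesium and a half-maximal baseline, we have suitable induction conditions and room to see an increase.

Could oxygen run short? The center of each slice is 200 µm from a surface, which means a diffusion time of roughly tens of seconds. A carbogenated interface chamber at 31°C normally meets demand at that thickness. Cutting also disturbs phosphorylation, but we allow two and a half hours before induction, and time-matched slices share any remaining drift.

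Next comes the amount of tissue. A dissected CA1 piece is roughly half a cubic millimeter, giving perhaps 30 to 50 µg of protein against 10 to 20 µg per lane. Several slices per mouse should support a focused set of blots in both conditions. Only a fraction of synapses will be potentiated, so unstimulated material will dilute the biochemical signal. That limits sensitivity to small changes, but it does not undermine the comparison, and isolating CA1 already helps.

Finally, we can compare the collection time with the biology. Brief post-tetanic enhancement fades within minutes, and most short-term potentiation within roughly half an hour, so a stable elevation at 45 minutes supports lasting potentiation. Some early phosphorylation will have subsided, and we will not have demonstrated a late phase lasting hours, but your aim requires neither. The tissue represents the same time point as the final recording.

I would go ahead as planned. I am fairly confident that the risk of failed induction or unusable tissue is low, and none of these concerns justifies changing the protocol.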